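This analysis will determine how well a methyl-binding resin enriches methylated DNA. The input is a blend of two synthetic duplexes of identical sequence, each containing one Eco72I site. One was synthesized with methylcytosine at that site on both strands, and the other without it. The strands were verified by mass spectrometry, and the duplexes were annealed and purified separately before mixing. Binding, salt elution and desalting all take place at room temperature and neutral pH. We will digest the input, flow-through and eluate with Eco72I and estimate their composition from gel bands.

The uncut fraction will be read directly as the fully methylated fraction. That reading fails when a sample may contain molecules methylated on just one strand, because Eco72I partly cuts them and they contribute to both the cut and intact bands. Here, each duplex was built with either two methylated strands or none, and no step melts the duplexes or alters their methylation. There is no meaningful hemimethylated population to calibrate.

1. We will measure the DNA recovered in each fraction and bring equal amounts into the same digestion buffer, so that leftover elution salt does not inhibit the enzyme.

2. We will digest with 1.8 units of Eco72I per pmol of duplex for 16 hours at 37 °C. Each run will include both pure duplexes and an aliquot without enzyme.

3. We will accept a run if the unmethylated duplex is completely cut and the methylated duplex remains almost entirely intact. Otherwise, we will adjust the conditions and repeat it.

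4. We will separate the products on a native polyacrylamide gel, image it below saturation and subtract the background. The cut fraction, C, will be the summed product signal divided by the total signal from products and intact duplex.

5. We will report C as the unmethylated fraction and 1 − C as the fully methylated fraction.

6. We will calculate the ratio (1 − C)/C for the eluate and divide it by the same ratio for the input to obtain the enrichment. If the eluate products are too faint to quantify, we will report a lower limit.

7. We will check whether the amounts in the flow-through and eluate account for the input, and report any loss along with the variation among replicate separations.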